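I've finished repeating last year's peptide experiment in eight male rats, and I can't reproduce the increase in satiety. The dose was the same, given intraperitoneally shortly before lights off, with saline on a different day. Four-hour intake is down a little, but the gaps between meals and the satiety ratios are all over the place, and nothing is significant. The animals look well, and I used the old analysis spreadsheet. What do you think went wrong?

My best bet is that the satiety measure is too noisy for eight rats tested once per condition. Four hours holds only two to four meals, so one split meal or unfinished interval can transform a ratio. Last year's estimate may also have been on the high side, so compare paired effects and confidence intervals before calling this a contradiction.

Start by plotting each rat's cumulative intake from the raw records. Check that the spreadsheet matches the current export's units and columns, and doesn't count the cutoff as the end of an interval. Then reanalyse both years identically, trying a 0.2 g minimum meal and gaps of 10 and 15 minutes.

The ratio also ignores food left from earlier meals, so smaller meals alone can look like greater satiety. Try regressing intervals on estimated gut fullness in a mixed model, carrying meals forward with emptying proportional to the square root of fullness. With so few meals, all in darkness, this may still be inconclusive.

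Next, the window may be diluting a brief effect. Look at intake at 30, 60 and 120 minutes, first meal size and the following interval. Clear early suppression means the peptide worked, though it may shrink meals without delaying the next.

If early suppression is missing too, suspect the peptide or delivery. Use a fresh aliquot in low-binding tubes and check net peptide content. One or two complete nonresponders could be misplaced injections.

For the repeat, habituate with three saline injections, remove food for the two hours before dark, and test each condition twice in balanced order. Include CCK-8 at about 3 micrograms/kg as a positive control. If that works and fresh peptide doesn't, run a dose response.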